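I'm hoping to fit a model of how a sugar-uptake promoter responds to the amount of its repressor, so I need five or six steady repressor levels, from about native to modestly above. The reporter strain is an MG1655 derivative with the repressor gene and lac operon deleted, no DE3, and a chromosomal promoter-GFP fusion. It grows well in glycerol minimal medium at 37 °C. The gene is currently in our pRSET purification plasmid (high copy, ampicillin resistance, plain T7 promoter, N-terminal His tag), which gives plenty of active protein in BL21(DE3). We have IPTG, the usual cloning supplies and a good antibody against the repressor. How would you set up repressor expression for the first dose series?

The gene currently sits behind a plain T7 promoter, and the reporter strain has no DE3, so there is no T7 polymerase to transcribe it. IPTG works in BL21(DE3) by inducing that polymerase. Here it would have nothing to act on, and any repressor made by stray transcription from the plasmid would be independent of dose.

I could add the polymerase, but I need levels from about native to modestly above, and native levels of a sugar repressor are usually low. With T7 transcription from a high-copy plasmid, leak alone would probably overshoot the whole range. Recloning behind a promoter that the host polymerase reads is less work than taming that system.

Is IPTG still a sensible inducer? My usual worry would be all-or-none induction, which would make intermediate doses into mixtures of on and off cells. That feedback comes from LacY, which is deleted here, so I expect a graded response. The deletion may also have removed lacI, but supplying it on the vector settles that. Glycerol causes little catabolite repression and the strain grows well on it, so I see no reason to change the medium.

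The His tag evidently permits activity, although it could shift DNA affinity or turnover, and it costs nothing to drop during cloning. The more serious risk is that even a tight promoter leaks above the native level, which argues for few gene copies and weak translation. Chromosomal integration would lower expression further, but seems unnecessary for a first series.

I would clone the untagged gene, with a weak ribosome binding site, behind a tightly repressed lac-type promoter on a pSC101 vector carrying lacIq. I would grow cultures in six IPTG concentrations, from zero to a few hundred micromolar, keeping them exponential for about eight generations before reading GFP. My one check would be a quantitative western of those cultures beside the repressor-positive parent in the same medium, which shows whether native is bracketed and supplies measured levels for the model. I am sure the existing plasmid won't titrate, and fairly confident this design will, though the dose spacing may need adjusting.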